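Clodronate liposomes are injected into a mouse's abdomen to find out what the macrophages there do. I read today that they also drain into the blood and kill most liver macrophages, even at a low dose. An outcome blamed on one population could belong to either.

Similarly, T-type channel blockers are meant to reveal one route of calcium entry into dendrites. They also shrink the voltage spike that opens other routes, so the T-type share is probably overstated. Both tools take away more than the experimenter accounts for.

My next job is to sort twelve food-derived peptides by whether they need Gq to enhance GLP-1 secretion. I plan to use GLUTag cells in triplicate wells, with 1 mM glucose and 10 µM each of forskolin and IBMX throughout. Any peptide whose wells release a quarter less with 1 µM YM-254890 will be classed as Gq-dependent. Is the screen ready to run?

I too am defining a contribution by what a treatment removes, so anything else it removes will inflate my answer. The peptide response is my intended target. The forskolin/IBMX response underneath it is the bystander, like the liver cells or the spike.

As it happens, YM does suppress that response in GLUTag cells, though whether through basal Gq activity or another target is unknown. Even an inert peptide could pass my threshold. As with clodronate, a smaller dose won't save me, since suppression persists at 100 nM.

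Unlike the mouse's liver, however, my bystander can be swapped out. I'll stimulate with 300 nM of the phorbol ester PMA, which raises release about fourfold in two hours and is spared by YM. I'll titrate YM against agonist-evoked calcium, starting near 100 nM, and put PMA-only wells with and without it on every plate. Once those agree, I'll classify each peptide that gives a detectable boost by whether its percentage boost shrinks under YM.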